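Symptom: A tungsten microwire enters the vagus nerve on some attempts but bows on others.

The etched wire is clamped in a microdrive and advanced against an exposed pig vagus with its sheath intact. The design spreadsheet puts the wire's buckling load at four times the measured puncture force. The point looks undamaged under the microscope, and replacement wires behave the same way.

Likely cause: Check whether the spreadsheet assumes a pinned tip (K = 0.7). Whenever the point slides or the nerve rolls, capacity can fall eightfold, leaving half the force you need.

Remedy: Recalculate with K = 2. Require π²EI/(2L)² to exceed the puncture force, where E is Young's modulus, L is exposed length and I = πd⁴/64 for diameter d. Shorten or thicken the wire until it passes, remeasure the force, and then add margin. Direct evidence in nerves is lacking, so confirm the fix on video using fresh tissue.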